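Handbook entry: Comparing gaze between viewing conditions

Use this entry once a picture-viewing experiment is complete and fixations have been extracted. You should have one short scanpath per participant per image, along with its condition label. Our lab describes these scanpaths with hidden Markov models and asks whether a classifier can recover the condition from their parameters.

The standard workflow runs one fit, one cross-validation and one permutation test. It overlooks random initialization, which can switch significance on or off even in an average over many images. Permutations never refit the models, so they give no warning.

1. Record ten or more seeds before starting, so that results cannot influence your choice.
2. Refit all models and perform steps 3 and 4 for every seed. This matters most, because it exposes the instability. Keep state count and order consistent so that parameters are comparable.
3. Cross-validate each image, beginning with one principal component. Estimate scaling, components and classifier within training folds, with conditions together, to prevent leakage.
4. Repeat step 3 for about 2,000 participant-level shuffles that respect the design. Two balanced classes should average around 50%, so investigate anything much higher.
5. Report mean and median accuracy, shuffled accuracy and p for each seed, because selecting the best exaggerates performance. Label inconsistent significance fragile. Consistency establishes only computational stability.
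6. Compare fixation counts and durations too, because gaze can change even when classification is weak.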